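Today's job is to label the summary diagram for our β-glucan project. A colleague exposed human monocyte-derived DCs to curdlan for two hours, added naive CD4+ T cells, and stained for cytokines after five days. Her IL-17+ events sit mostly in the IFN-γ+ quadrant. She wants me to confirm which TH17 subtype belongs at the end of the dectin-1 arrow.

I cannot label that arrow yet. Dectin-1 takes many hours to generate active TGF-β, which restrains IFN-γ, so T cells added at two hours probably started without it.

I will compare 3 h with 48 h priming using the same donors, include unstimulated DCs, and give some short-primed co-cultures 20 ng/ml active TGF-β1. After five days and restimulation, I will divide double positives by all IL-17+ cells. If both waiting and supplementation turn the majority into a minority, our schedule explains her phenotype. Meanwhile, her result must carry the words "after two hours of priming."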